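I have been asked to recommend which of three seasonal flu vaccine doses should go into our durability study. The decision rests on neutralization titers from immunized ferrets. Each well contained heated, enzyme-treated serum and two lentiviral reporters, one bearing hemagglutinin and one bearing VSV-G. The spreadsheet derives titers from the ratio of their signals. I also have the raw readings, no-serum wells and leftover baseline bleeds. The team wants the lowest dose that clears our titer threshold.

Before ranking doses, I need to inspect the denominator. Ferret serum can suppress VSV-G even after heat and receptor-destroying enzyme. Apparent target infectivity is true infectivity divided by the standard's surviving fraction, so if half the standard survived, a true 30% would read as 60%. I could end up recommending more vaccine than we need.

I will first plot each reporter alone as 100 × (serum signal − background) / (no-serum signal − background). If VSV-G sinks beyond the no-serum scatter as serum becomes more concentrated, I will drop the ratios, refit the target against no-serum wells, and assess specificity with paired baseline bleeds. If it is flat throughout, the existing titers can stand.

I cannot apply a blanket correction, since the evidence is sparse and the effect's size is unknown.

For any rerun, I will start with the RD114-derived envelope RdPro as the standard, confirming that it stays flat with baseline and immune sera at every dilution under our conditions. The dose recommendation comes after the titers are settled.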